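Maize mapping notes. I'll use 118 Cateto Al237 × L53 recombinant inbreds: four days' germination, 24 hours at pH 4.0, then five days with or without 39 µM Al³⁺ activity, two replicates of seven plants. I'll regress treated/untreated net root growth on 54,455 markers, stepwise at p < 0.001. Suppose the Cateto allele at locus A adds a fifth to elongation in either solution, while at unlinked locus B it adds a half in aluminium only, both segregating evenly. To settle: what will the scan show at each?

I first want to know what the ratio assumes. Relative root growth comes from comparing seedlings of uniform genotypes in paired solutions, and it relies on the untreated plants representing the treated ones and on vigour acting proportionally in both. Recombinant inbreds supply the matching genotypes, and net growth excludes length gained before treatment.

Could intrinsic growth still masquerade as tolerance? It could if an allele added a fixed length in both solutions, or if faster roots were inherently more sensitive. But A is specified to multiply elongation by 1.2 in either solution, so it multiplies numerator and denominator alike and cancels. Slower lines may have slightly noisier ratios, but with fourteen plants per treatment and five days of growth, any resulting bias should be tiny. B multiplies only the numerator by 1.5, and because the loci are unlinked, A will not systematically travel with it.

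Next I consider detection. With about 59 lines per allele, an illustrative ratio of 0.40 for L53 at B becomes 0.60 for Cateto. If the SD within each class were roughly 0.15, the standard error of the difference would be about 0.028, giving t near 7 against a threshold near 3.4. The scatter would need to be about twice that before detection became a toss-up. The threshold is permissive for so many markers, however, even allowing for their strong linkage, so stepwise selection may admit a few chance loci. I would check those against a permutation threshold.

I expect a clear association at B, with the Cateto allele raising the ratio by about half, represented by one or a few linked markers. I expect no association at A beyond chance. To see A, I would map untreated net growth separately, where its 20% effect remains and B has none.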